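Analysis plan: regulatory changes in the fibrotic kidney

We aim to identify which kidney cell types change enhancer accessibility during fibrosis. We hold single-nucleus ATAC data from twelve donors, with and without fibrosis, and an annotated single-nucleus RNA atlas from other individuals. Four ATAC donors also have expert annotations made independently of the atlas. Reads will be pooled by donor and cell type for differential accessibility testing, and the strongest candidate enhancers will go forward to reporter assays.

Misassigned nuclei can make a change in composition look like a change in accessibility, so label transfer comes first. Our primary analysis will keep atlas labels out of embedding training. Adding an RNA-label classifier seems a natural improvement, but it usually brings no gain and tends to make GLUE less accurate, even on shared types.

1. We will run unsupervised GLUE on RNA counts and ATAC peak counts, using prior peak–gene links and no binarization. If good paired kidney data become available, we will consider Bridge or GLUE's paired mode. We expect little advantage from paired data with only around a thousand ATAC features per cell.

2. With the embedding frozen, we will fit a 30-neighbor classifier to the RNA nuclei and apply it to the ATAC nuclei.

3. Because the effect of supervision varies by method and tissue, we will also test total loss = original loss + λ × RNA cross-entropy. Seeds and the neighbor readout will match those of the λ = 0 control, which we expect to win.

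4. Two annotated donors will serve to choose λ, and the other two to evaluate it. The score will be balanced accuracy, the mean per-type recall, on ATAC nuclei of shared types. Supervision will be adopted only if its gain exceeds variation between runs. Tighter RNA clusters will not count as evidence. We will also check whether ATAC-only populations receive confident wrong labels.

5. If accuracy is poor, we will rerun the annotated donors with modality-specific types removed, and then with proportions matched as well. These runs are diagnostic only, since they require ATAC labels. We will also correlate each type's expression with its gene activity over 2,000 variable genes, expecting weaker recall where agreement is low.

6. We will fix the labels before pooling reads, and flag candidate enhancers from poorly recovered types.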